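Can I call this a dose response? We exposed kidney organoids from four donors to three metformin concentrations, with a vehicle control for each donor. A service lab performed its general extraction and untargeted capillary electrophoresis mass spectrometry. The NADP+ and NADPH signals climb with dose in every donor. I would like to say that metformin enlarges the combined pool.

Hold that claim for now. Donor pairing and electrophoresis cannot undo cofactor losses during preparation. If dose changes extract chemistry, those losses can track dose and even invert the trend. Check whether precursors and pentose phosphate metabolites tell a compatible story, then treat fresh organoids. Extract briefly in cold acidified solvent, neutralize after about three minutes and run a targeted assay that day, calibrating each form separately. Verify with extraction spikes that recovery is comparable across doses. Report NADP+ plus NADPH per protein from that assay, even if it contradicts the screen.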